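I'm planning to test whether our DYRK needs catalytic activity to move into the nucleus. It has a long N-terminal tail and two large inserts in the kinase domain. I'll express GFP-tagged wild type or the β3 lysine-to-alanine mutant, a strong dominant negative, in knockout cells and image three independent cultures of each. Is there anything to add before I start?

Your conclusion depends on one altered residue being equivalent to no activity at all. Damaged proteins often retain some function, and a process that needs only a little will carry on as though it needed none. Cells with pore-mutant ORAI calcium channels, for instance, keep generating calcium spikes, probably on an influx too small for the usual assay to see.

Nuclear entry could be your version of those spikes. If the mutant gets in on residual catalysis, you would mistakenly call import kinase-independent.

I would add an enzyme assay first. The lysine mutant of a divergent DYRK can be roughly half active and still strongly dominant negative, whereas nearly inactive mutants may have no dominant effect. That is known from one enzyme, so for yours it is a suspicion to test. Purify wild type and the lysine, catalytic-aspartate and activation-loop tyrosine-to-phenylalanine mutants, with a mock preparation. Compare equal amounts on a generic substrate while the reaction is linear. Then do your imaging with a mutant that measures near background and expresses as well as wild type.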